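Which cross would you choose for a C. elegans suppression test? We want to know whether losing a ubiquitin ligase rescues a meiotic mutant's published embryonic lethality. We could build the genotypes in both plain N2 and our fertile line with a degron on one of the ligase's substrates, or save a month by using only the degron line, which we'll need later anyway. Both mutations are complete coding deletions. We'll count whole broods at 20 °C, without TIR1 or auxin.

Residual gene activity is the standard objection to this sort of epistasis, but your complete deletions dispose of it.

What matters more is that the shortcut puts a modified target of one of your genes into every animal. Tagging can lower a protein's level without any induced degradation. An intact system may hide the shortfall while a damaged one is very sensitive to it, so holding the tag constant does not hold its effect constant.

With less substrate, your meiotic mutant might already be partly rescued, and the ligase would get undeserved credit against the published figure. Alternatively, losing the ligase might help only when its substrate starts low. I can't say that either happens in your worms, and many tags are harmless. However, an uninduced degron on yeast Ndt80 lowers it about tenfold without TIR1, sparing normal meiosis for the most part while strongly suppressing a mutant.

Take the first route. Score wild type, each single mutant and the double in both backgrounds, starting with the N2 double and the tagged meiotic mutant. Compare substrate levels in age-matched animals with an antibody that recognises the native protein. For each background, subtract the meiotic mutant's embryo viability from the double's, using independent broods as replicates. Rescue in N2 is attributable to the ligase deletion, whereas rescue needing the tag too should be reported as joint. If protein levels and mutant phenotypes agree between backgrounds, carry on with the degron line alone.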